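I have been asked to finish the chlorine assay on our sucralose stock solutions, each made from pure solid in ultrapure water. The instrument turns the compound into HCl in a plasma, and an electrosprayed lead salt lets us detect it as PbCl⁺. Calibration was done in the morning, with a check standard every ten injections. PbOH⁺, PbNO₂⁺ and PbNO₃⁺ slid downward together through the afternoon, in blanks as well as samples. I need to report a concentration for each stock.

My first thought is to normalize to the reagent ions. When would that mislead me? It fails when a matrix acid turns them into other ions that remain reactive. Lead favors chloride, as its aqueous formation constants suggest, and the PbH₂PO₄⁺ formed from phosphorus probably still ionizes HCl. Reagent loss can then be roughly three times the chlorine signal loss.

These stocks contain only sucralose and water, however. They bring no phosphorus or sulfur into the plasma, and the blanks show the same decline. That points to ordinary drift in the spray or ion transmission, which is what normalization is for.

I will sum the three reagent ions, including hydrates, for every injection and divide PbCl⁺ by that sum. After subtracting the blank ratio, I will read chlorine from a calibration built on the same ratios. Dividing molar chlorine by three gives sucralose. The check standards will show whether the ratio held steady, and if they meet our usual limits, I will report the values.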